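A rat sensory neuron sits under the microscope for days and never sprouts an axon. It carries a protein fragment that pulls the scaffold AKAP9 off the Golgi, so we score a blocked regrowth. But that fragment also reduces survival, possibly by piling up there, and dying neurons sprout nothing.

Notice what is general here. When we score a failure to act, any treatment harsh enough to kill supplies failures of its own. Now try this.

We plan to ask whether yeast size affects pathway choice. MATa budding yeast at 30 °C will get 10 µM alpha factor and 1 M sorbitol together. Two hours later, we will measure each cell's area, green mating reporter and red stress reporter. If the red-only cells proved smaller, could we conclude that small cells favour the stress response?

The mixture is our fragment, and the cell without green is our neuron without an axon. Yeast add a twist that the analogy couldn't predict: dead ones can fluoresce red. We might be measuring the size of corpses and calling it a preference.

Expect that mixture to kill about a third of the cells. With 0.75 M KCl replacing sorbitol, expect about 6%, although the mechanism is unresolved. So use KCl, and stain the combined treatment with 0.01% methylene blue at two hours. Report the dead fraction, then compare sizes among the living alone.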